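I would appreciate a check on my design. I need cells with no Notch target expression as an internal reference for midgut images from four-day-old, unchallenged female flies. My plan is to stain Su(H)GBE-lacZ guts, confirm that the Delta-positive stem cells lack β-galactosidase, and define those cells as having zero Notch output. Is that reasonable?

Those cells are not a true zero, because they weakly express Notch-dependent targets that Su(H)GBE-lacZ does not reveal. To see this, stain E(spl)mβ-lacZ guts, keeping Delta as your stem cell marker. Look for faint label in stem cells lying clear of the much brighter enteroblasts, and make sure that knocking down Notch by RNAi removes it before calling it Notch-dependent. Do not convert the intensities into levels of ongoing signalling, since the evidence is qualitative. Drop the stem cell reference, and take your background from reporter-free guts imaged at the same settings.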